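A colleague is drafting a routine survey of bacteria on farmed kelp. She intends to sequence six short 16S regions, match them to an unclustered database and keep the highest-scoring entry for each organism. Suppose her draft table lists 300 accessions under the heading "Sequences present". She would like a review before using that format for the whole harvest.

Amplicon reads sample only parts of a gene, so references identical in those parts tie for top score. Six regions greatly reduce such ties, but even about 80% coverage leaves only about 40% of entries unique in unclustered May 2013 Greengenes. Her heading therefore claims too much. She should simulate PCR with her primers and database, trim to her read length, group identical entries and count those remaining alone. I recommend planning the survey around that count and replacing the accessions with groups, each showing its effective number of candidates.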